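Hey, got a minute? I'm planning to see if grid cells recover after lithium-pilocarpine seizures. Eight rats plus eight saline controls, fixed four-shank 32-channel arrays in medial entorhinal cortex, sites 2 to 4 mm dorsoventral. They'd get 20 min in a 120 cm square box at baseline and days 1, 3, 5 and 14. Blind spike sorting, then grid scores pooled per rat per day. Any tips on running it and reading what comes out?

One thing I'd consider is depth, since grid spacing grows ventrally and widely spaced grids score poorly in a 120 cm box. To mimic an epilepsy effect, though, your sample would have to shift substantially along that axis between sessions. Fixed arrays should move very little compared with your 2 mm span, and the controls share any settling, so that is unlikely to drive the result. Seizures can kill neurons, especially in layer III, so keep track of which sites still yield units.

Coverage deserves more attention. Twenty minutes is enough for a well-trained forager, but rats can be sluggish on days 1 and 3, and patchy paths lower grid scores. Train them beforehand, set a coverage criterion, filter out immobility and subsample baseline sessions to match occupancy and spike counts. Treat a poorly covered session as missing data.

The design should answer your question. Keep the box and cues constant, give controls the same supporting drugs, exclude periods around seizures and epileptiform discharges, and confirm sites histologically. For each rat, report unit yield, the fraction exceeding a shuffled grid-score threshold and the score distribution, since selecting only cells that still qualify as grids would hide deterioration. A drop followed by a return towards the control trajectory supports population recovery, though it doesn't show that the same cells recovered. A deficit remaining at day 14, with good coverage and isolation, means they haven't recovered within that window.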